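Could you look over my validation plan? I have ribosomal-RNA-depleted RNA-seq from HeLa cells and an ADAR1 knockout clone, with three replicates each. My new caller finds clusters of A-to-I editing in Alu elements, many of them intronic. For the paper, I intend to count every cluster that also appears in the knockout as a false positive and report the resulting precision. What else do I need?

You need an ADAR1/ADAR2 double knockout. Your clone retains nuclear ADAR2, which can sustain nearly half of clustered Alu editing even in non-neural cells, across most edited transcripts and mainly in introns. Your plan would score that real editing as error.

Discover clusters in pooled wild-type reads, merging regions of the same mismatch type within 100 nucleotides and initially requiring five sites. Recount those regions in all three genotypes as E = G/(A+G) over reference adenosines, setting aside poorly covered ones.

Accept a cluster when 1 − E(double)/E(wild type) is at least 0.85, whatever your current clone shows. Clusters essentially unchanged in the double knockout are false, and the rest are ambiguous. Use the single knockout only to measure ADAR1 dependence.

Until you have the extra line, leave persistent calls unresolved unless variants or misalignment explain them, and give precision as bounds.

Labs disagree about how much editing survives, so check your clone. Call its clusters independently and look for an excess of A-to-G over C-to-T and G-to-A controls.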